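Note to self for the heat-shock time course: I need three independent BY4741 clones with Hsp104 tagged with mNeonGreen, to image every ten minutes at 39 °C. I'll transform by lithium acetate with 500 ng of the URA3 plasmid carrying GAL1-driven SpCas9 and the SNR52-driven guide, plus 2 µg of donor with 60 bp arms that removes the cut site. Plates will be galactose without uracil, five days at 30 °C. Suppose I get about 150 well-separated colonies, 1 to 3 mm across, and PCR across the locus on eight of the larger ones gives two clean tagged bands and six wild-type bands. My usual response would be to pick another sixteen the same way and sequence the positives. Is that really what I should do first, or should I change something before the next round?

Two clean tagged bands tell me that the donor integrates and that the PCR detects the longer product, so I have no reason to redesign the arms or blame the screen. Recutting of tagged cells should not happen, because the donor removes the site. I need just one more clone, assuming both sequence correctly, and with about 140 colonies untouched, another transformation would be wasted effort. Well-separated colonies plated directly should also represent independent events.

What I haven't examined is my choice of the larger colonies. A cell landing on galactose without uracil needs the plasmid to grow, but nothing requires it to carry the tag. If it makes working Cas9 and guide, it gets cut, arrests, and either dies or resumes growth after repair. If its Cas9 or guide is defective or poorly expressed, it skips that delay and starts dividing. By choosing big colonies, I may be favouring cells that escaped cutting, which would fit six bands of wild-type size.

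For that to spoil the screen, escape would have to be common enough to crowd tagged cells out of the large class. One easy route would be recombination between repeated sequences that deletes Cas9 while sparing URA3. But Cas9 runs from GAL1 and the guide from SNR52, so the two cassettes have no duplicated promoter to recombine through. Other failures remain possible, yet two of my eight large colonies were tagged, so edited cells plainly can reach that size. Six wild-type bands would also fit modest cutting at every colony size, and tell me nothing about the small ones.

What I need is one more clone. At the observed rate, sixteen picks should give about four, with a 99% chance of at least one. That rate is rough, but even half of it would give about 88%, and plenty of colonies would remain for another try.

I'll change nothing and pick sixteen more of the larger colonies. I'll streak the positives to single colonies and sequence the tag and both junctions, including the first two candidates, then keep one verified clone from each of three separate transformants.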